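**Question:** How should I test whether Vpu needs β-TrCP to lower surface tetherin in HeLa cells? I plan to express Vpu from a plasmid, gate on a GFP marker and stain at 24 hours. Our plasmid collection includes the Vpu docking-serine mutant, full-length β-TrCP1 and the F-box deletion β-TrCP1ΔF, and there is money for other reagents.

**Best answer:** Both inhibitory tools in your collection work by taking one docking site out of service. That can exclude any protein that docks there, so matching results can't identify the one that matters.

Here the mutation removes Vpu's motif and ΔF covers it. Even with an inert full-length control, you would have shown only motif dependence, while appearing to have two proofs of ligase dependence. Labs get conflicting answers on this question, so test the endogenous ligase in your own HeLa stock.

Start by depleting β-TrCP1 and β-TrCP2 separately and together with independent siRNAs. Measure the depletion, and confirm that a known ligase-dependent process, such as Vpu-driven degradation of coexpressed CD4, fails. Within each condition, divide tetherin staining with Vpu by staining without it, because depletion alone can double the baseline.

If activity remains, write only "persists after knockdown", since knockout can remove activity that siRNA spares. Then knock out both paralogs, add the receptor back, and run wild-type and mutant Vpu side by side. The ligase is required if wild type falls to the mutant's level in the knockout and recovers on add-back.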